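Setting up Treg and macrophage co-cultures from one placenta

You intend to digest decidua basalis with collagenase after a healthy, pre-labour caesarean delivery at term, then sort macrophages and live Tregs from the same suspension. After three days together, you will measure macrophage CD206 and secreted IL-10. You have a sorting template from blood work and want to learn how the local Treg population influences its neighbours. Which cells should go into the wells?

**What to do:** Within live CD4+ T cells, collect CD25-high CD26-low events, whatever their CD127 signal. In decidua, conventional cells express CD26 while Tregs have little.

**Why:** Some Tregs in these digests carry CD127. A blood template rejects those above its CD127 limit, so your macrophages would meet only part of the population you mean to study.

**Before the first culture:** Stain spare digest for CD4, CD25, CD26 and CD127, then fix it and stain for FOXP3 and Helios. Holding the CD25-high boundary constant, draw both a CD26-low and a CD127-low gate. For each, find the share of gated cells that are double-positive (purity) and the share of all double-positive CD4+ cells it catches (recovery).

**Is this sure to work?** You can rely on CD26 gating as a workable enrichment, with around four in five cells carrying both factors. It isn't established that it beats CD127 gating, and laboratories get differing results. Fill the wells using the gate that your own purity and recovery figures support.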